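A skim of the HIV antibody literature would persuade me that macaques must quickly reject a mouse-derived antibody delivered by gene therapy. In fact a simple hybrid can keep depleting its target cells for months. HIV antibodies are possibly misleading because they carry so many mutations.

Then there is the depth at which slow cortical waves change sign. Adult rat landmarks put it too shallow in anaesthetised pups, where weak middle-layer currents let a deep generator dominate. In each case, the familiar group's quirks get written into the forecast.

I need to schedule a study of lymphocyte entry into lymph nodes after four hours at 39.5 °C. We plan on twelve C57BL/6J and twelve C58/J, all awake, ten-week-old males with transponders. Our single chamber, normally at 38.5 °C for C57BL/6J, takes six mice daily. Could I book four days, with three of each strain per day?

Mixed batches assume that a figure obtained in one group holds for both, which hides any difference in the property behind it. C57BL/6J are my adult rats or HIV antibodies, and the property is how much warmer than the air they become. My C58/J would run hotter than predicted, and I could report a temperature effect on lymphocytes as a genetic one.

These strains need air about 5 °C apart. C58/J rest cooler, but top 40 °C at 38.5 °C and hold target at 33.5 °C, so they cannot share sessions. I will first book a pilot with three extra C58/J at 33.5 °C, reading every five minutes and stepping up 0.5–1 °C only from a plateau below target. Any mouse in distress or at 40.5 °C comes out for cooling. Once all traces stay within 39–40 °C, I will book four single-strain days, alternating strains, each at its own setting.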